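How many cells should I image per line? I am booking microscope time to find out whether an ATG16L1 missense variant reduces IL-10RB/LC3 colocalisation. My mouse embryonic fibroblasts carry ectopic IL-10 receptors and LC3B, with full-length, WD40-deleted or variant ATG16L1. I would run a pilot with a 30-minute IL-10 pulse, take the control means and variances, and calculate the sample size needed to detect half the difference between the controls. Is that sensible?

Change the pilot first. With only IL-10, hardly any internalised receptor coincides with LC3, so you would be sizing your experiment around almost no signal. Giving bafilomycin A1 beforehand produces substantial colocalisation with full-length ATG16L1 and less when WD40 is missing.

Treat every line alike. A reasonable first attempt is 100 nM for 90 minutes, followed by 30 minutes of 50 ng/ml IL-10 with the drug retained. Call the endpoint "overlap under bafilomycin", and calculate your sample size from a pretreated pilot that distinguishes the two controls.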